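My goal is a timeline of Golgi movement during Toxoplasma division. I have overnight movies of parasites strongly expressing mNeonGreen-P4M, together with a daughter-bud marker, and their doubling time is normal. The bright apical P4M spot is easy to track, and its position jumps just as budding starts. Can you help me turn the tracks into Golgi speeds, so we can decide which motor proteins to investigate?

Hold off on speeds, because your tracks may join two different objects. Strong P4M expression can induce a knot of undersized vesicles containing dense granule cargo without slowing growth. As division begins, the probe transfers to the Golgi while the knot remains. Tracking software could read that handover as movement and send you after a motor for nothing.

Begin by staining GRA3 in your movie line and in parasites lacking the probe. Using that stain alone, tally dispersed, clustered and absent granules across three replicates of at least 50 vacuoles per line. Clustering well above the probe-free level means the reporter has altered the cells.

Then co-stain TgSORTLR and sort parasites by budding stage. If P4M sits on GRA3 before budding and on TgSORTLR afterwards, the jump cannot be used as a Golgi displacement.

In that case, film again with an independent Golgi marker. If you also need PtdIns4P, add GOLPH3 or dim P4M at a level that leaves GRA3 looking like the control. Calculate speeds from the Golgi marker, and pursue motors only if the movement is still there.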